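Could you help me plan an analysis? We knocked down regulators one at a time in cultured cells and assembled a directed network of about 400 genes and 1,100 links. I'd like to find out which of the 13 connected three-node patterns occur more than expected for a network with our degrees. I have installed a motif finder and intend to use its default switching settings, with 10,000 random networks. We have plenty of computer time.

Put that computer time into replication. Switching produces a series of related networks, and two series of that length can disagree enormously about significance.

Before starting, find out whether your finder tests counts or concentrations, which divide each count by the total across all 13 patterns. That total varies under randomization, so the answers can differ or even reverse. Your question is about counts, so make those primary and record both.

Then start a minimum of four jobs, each with its own seed, and have them write out counts for every network. For each pattern, set the distributions side by side and examine their shapes, means, standard deviations and significance calls. A mismatch calls for more switches, both initially and between saved networks. Anything that stays unstable should be listed as unresolved. Matching jobs are reassuring, though they cannot prove the sampling is uniform.

Within each job, calculate (b + 1)/10,001, with b the number of networks equalling or beating your count, and compare it with 0.05/13. Publish the settings, fold enrichments and range of p-values across jobs. Until the repeats are in, treat any hit as a candidate.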